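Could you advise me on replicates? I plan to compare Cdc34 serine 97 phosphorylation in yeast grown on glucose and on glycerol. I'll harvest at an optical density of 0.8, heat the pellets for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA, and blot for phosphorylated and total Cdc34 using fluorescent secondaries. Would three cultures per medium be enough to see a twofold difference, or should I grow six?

The number depends on the scatter in your ratios, and that assumes you have a signal to measure. All your replicates will pass through one preparation. Repetition averages out random variation, but anything that the preparation consistently loses will be lost from six samples just as it is from three.

Here the shared step is heating cells in SDS, which can abolish the phosphoserine 97 signal while total Cdc34 still blots well. Fluoride and EDTA don't prevent this, and the cause is unknown. You could get beautifully consistent background readings in both media and conclude that carbon source makes no difference.

Spend your first culture on comparing extractions. Divide it in two, pellet at 4°C, and freeze immediately in liquid nitrogen. Treat one pellet as planned. Break the other with 0.5 mm glass beads in about 300 µl of cold Tris-buffered saline containing 1% Triton X-100, 5 mM EDTA, 50 mM NaF and protease inhibitors, using three one-minute rounds with cooling between. Add loading buffer, leave that sample unheated, and probe 50 µg of each on one blot with both antibodies.

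If only the bead extract shows the band, confirm that it is absent from a viable mutant lacking the site, and adopt that preparation. Then run three cultures per medium and let the spread of their phospho-to-total ratios tell you whether you need more.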